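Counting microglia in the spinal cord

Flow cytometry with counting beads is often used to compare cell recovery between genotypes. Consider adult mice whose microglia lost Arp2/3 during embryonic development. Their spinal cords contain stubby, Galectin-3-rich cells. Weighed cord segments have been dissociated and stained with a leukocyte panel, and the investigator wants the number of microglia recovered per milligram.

The usual approach counts CD11b-high, CD45-low events, which can mistake marker loss for cell loss. After developmental Arp2/3 deletion, reactive microglia can remain CD45-low while some lose much of their CD11b. Extending the gate toward higher CD45 will not recover them.

Instead, select live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G. Examine all CD11b intensities in the CD45-low band, locating background with a fluorescence-minus-one control. If two populations appear, report each count and their sum. Evidence is limited to one model, so check cord sections by scoring CD11b among parenchymal PU.1-positive cells.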